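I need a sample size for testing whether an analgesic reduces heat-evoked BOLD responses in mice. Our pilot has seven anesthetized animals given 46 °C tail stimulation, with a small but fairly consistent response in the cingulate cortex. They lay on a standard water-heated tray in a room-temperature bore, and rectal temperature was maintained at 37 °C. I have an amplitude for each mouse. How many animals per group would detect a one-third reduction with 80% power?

Check the pilot's thermal baseline before using its mean and variance. A tray that offsets whole-body heat loss through a little abdominal skin can drive that contact to 44–47 °C, even with a normal core and a back around 35 °C. Such background pain could inhibit the tail response, and your drug might act on both inputs. More animals would not separate those effects.

1. Calibrate a fine fiber-optic sensor at field, and restore the pilot's tray, coil and water settings.
2. With a mouse stable in the bore, record contact temperatures above the tubing, at mid-trunk and at the front, without averaging them.
3. If any exceeds about 39 °C, move to a grid in a heated enclosure with air near core temperature. Verify that rectal, back and belly readings are within about 0.5 °C of target.
4. If you changed the heating, repeat the pilot. Its effect on BOLD is untested, so no correction factor exists.

Then use n ≈ 16 × (SD / difference)² per group for two-sided 5% significance, taking the difference as one third of the mean from the setup you will actually use.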